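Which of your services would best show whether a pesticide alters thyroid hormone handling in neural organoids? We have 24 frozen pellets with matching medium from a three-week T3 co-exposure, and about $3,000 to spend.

Targeted LC-MS/MS of thyroid hormones is the best fit, because it measures T3 metabolism directly. Subject to a quote, I'd spend in this order:

- Measure T3, 3,3'-T2 and its product 3'-T1 in all 24 media. More T3 remaining than with T3 alone suggests reduced uptake or breakdown. An unchanged metabolite balance then favours blocked uptake, while a shift towards T2 favours deiodinase inhibition, though neither is proof.
- Run qPCR on the pellets for HR, KLF9, DIO3 and SLC16A2 to see whether signalling changed. After weeks of high T3, either mechanism can raise the first three above T3 alone.
- If funds and material allow, measure tissue T3, which may fall with blocked uptake and rise with blocked breakdown. Pulverise and split the pellets while frozen, before extracting RNA.

RNA-seq would probably consume the budget without measuring hormone handling. Please include unused dosing medium, ideally also some incubated without cells, and the time since the last feed. We'd also need protein or DNA content, since fewer surviving cells can mimic inhibition.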